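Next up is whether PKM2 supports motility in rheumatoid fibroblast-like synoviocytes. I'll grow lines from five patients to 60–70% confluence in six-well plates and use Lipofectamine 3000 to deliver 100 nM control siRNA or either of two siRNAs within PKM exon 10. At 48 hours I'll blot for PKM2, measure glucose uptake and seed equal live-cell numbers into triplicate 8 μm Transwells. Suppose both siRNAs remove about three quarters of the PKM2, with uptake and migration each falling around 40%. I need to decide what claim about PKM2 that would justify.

If attributing this result to PKM2 proved wrong despite a convincing blot, the first place to look would be PKM1, whose loss a PKM2 antibody would miss. However, the isoforms arise from mutually exclusive exons, with exon 9 in PKM1 and exon 10 in PKM2. Because siRNAs act mainly on mature mRNA, PKM1 lacks their target. The two exons are related, but differ enough that substantial cross-silencing by both siRNAs is unlikely. PKM2 is also normally the dominant isoform in cultured synoviocytes.

A second unseen route is off-target silencing, which is plausible at 100 nM. To explain these results, though, two sequences with different seeds would have to produce similar incidental reductions in both uptake and migration. Their shared target is a much likelier cause.

Finally, poorer growth or survival could reduce the number of cells beneath the filter. Seeding equal live numbers removes differences accumulated over the first 48 hours, and these slowly dividing cells are unlikely to develop a new 40% gap during an ordinary same-day or overnight assay.

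The results would justify the claim that PKM2 supports glucose uptake and Transwell migration in cultured rheumatoid synoviocytes, with about 75% depletion lowering each by about 40% across five patient lines. Whether the reduced uptake causes the reduced migration, and whether PKM2 acts through its catalytic activity, remain separate questions, but the plan is sound for the claim about motility.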